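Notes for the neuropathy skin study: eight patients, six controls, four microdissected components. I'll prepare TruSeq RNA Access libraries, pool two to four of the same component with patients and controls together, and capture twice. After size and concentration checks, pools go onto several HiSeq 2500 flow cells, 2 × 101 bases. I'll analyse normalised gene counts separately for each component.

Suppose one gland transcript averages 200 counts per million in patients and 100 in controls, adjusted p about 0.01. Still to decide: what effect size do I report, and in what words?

A fragment of this transcript is copied, given its sample's index and mixed with other libraries. It then hybridises to probes, survives washing and repeats the process. One concern is that two captures could compress the difference if probes became limiting. However, a probe cannot tell a patient's fragment from a control's. Within a mixed pool, both face the same competition and washes, so capture efficiency largely cancels from their ratio. Substantial distortion would need strong saturation together with pools segregated by group, which this design avoids.

During pooled amplification and sequencing, the fragment could also be assigned another sample's index. Even 1% exchange between groups would only turn 200 versus 100 into about 199 versus 101, and misassignment on the HiSeq 2500 is typically lower.

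Finally, the fragment is counted as a share of its library. A false doubling would require a major shift in the remaining RNA, which nothing here suggests and standard composition-aware normalisation largely handles. Analysing glands separately also limits differences in tissue mixture.

The effect to report is about twofold, or a log2 fold change of about 1, using the fitted model's estimate and confidence interval. Suitable wording is: “In microdissected glands, the transcript's normalised abundance was approximately twofold higher in patients than in controls (mean 200 versus 100 counts per million; log2 fold change about 1.0, 95% CI [from model]; adjusted p ≈ 0.01; eight patients, six controls).” This describes relative abundance in gland tissue, without implying absolute copies per cell.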